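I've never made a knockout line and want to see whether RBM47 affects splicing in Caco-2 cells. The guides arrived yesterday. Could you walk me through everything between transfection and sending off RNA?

Plan on eight to ten weeks to edit a pool, isolate clones and validate them. Assuming synthetic guides, nucleofect about 200,000 subconfluent cells with 40 pmol Cas9 and 100 pmol guide, since Caco-2 cells lipofect poorly. Carry a non-targeting control throughout. For plasmid guides, enrich using their marker.

After three days, PCR across the cut, Sanger sequence and estimate editing with ICE or TIDE. Freeze some of the best pool, then sort single cells or dilute to 0.5 cells per well across five 96-well plates. Use 20% serum and half conditioned medium to help survival, and mark single colonies early.

After three to four weeks, expand and genotype about 24 clones. Caco-2 is aneuploid, so use amplicon sequencing to confirm that every allele is disrupted, then check RBM47 loss by western. Include your control clones and a dilution series of parental lysate on that blot, because a control that happens to express little RBM47 could hide splicing changes. Freeze three knockouts, ideally from two guides, and three control clones with near-parental levels. If cloning fails, pools with over 80% protein loss are a good alternative.

Test for mycoplasma and harvest everything, including parental cells, at matched density and time after plating, because Caco-2 cells differentiate at confluence, which changes splicing. One well of a six-well plate per sample is plenty. Extract with DNase treatment, aim for RIN above 8, and send about 1 µg on dry ice, requesting stranded poly(A) libraries with at least 60 million 150-base read pairs each.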